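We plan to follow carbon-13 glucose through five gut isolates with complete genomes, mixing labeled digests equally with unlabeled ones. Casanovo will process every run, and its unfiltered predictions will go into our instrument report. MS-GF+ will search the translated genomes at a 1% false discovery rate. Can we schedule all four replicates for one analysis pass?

Best answer: Most people would worry that heavy labeling prevents identification, but your unlabeled admixture supplies the reference peptides.

The unfiltered predictions are more interesting, because they bring to mind analyses where too many candidates chase one assignment. In a database built from such predictions, wrong same-mass variants take spectra from correct peptides, and later cleanup can't undo the loss. That is why those databases are cut to scores above 0.99 before searching.

To take a spectrum, however, a variant has to be in the search. Yours go into a report, while the candidates come from genomes.

So yes, book one pass. Search all four replicates against the five proteomes at 1%, quantify incorporation with MetaProSIP, and leave the Casanovo output as it is.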